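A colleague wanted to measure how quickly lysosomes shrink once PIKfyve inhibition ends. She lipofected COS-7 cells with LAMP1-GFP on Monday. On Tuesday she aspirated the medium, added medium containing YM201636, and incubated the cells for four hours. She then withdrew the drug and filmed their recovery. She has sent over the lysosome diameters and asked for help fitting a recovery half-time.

YM201636 can precipitate readily with transfection reagents, and one aspiration leaves some reagent behind. Her cells may therefore have been recovering from weaker, less uniform inhibition than she intended. Swollen lysosomes do not settle this, because a partial dose can also enlarge them. Before fitting half-times, she should repeat the treatment, washing every dish, including controls, at least three times with warm, drug-free complete medium before dosing. She should dilute the inhibitor in fresh medium and check for crystals against a transfected vehicle dish, both after addition and before filming.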